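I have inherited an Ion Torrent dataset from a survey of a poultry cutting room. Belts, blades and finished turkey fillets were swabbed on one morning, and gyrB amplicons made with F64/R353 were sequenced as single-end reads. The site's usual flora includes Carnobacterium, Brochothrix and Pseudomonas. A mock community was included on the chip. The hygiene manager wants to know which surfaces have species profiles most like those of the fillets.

Summing each species' gyrB and parE reads comes before any comparison of surfaces. The primers amplify both paralogues in Firmicutes, whichever sequencer follows. Most Carnobacterium and Brochothrix reads will be parE, so a gyrB-only table would undercount them severalfold and exaggerate Pseudomonas.

I will match reads to references covering both genes, then divide each species' combined count by the swab's combined total, with no halving. These are rough proportions, and Brochothrix may stay very low. Because the gene shares may differ under our PCR conditions, I will measure them in the mock.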